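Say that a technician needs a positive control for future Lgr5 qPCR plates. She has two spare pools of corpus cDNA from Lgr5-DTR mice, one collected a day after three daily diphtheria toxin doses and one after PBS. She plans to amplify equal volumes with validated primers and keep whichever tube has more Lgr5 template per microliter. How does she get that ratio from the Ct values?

Each tube's Lgr5 template comes from all the expressing cells in the original tissue. This matters when someone wants to infer cell loss. After three toxin doses, remaining gland and isthmus cells express Lgr5, and in some labs the total shows no decrease even though chief cells are gone. Confirming ablation then calls for gastric intrinsic factor staining.

The technician, however, wants the amount of template in a tube, which is what qPCR measures, whichever cells supplied it.

Let a reaction start with N copies and multiply them by a factor E in each cycle. It crosses the fluorescence threshold at a fixed amount of product, T, so:

N × E^Ct = T, and therefore N = T × E^(−Ct).

Both pools share the same assay and threshold, so T cancels:

N(toxin) ÷ N(PBS) = E^[Ct(PBS) − Ct(toxin)].

With equal input volumes, this is also the concentration ratio. When E is near 2, crossing one cycle earlier means about twice the template. She should run the plate as intended and keep the pool with the lower Ct.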